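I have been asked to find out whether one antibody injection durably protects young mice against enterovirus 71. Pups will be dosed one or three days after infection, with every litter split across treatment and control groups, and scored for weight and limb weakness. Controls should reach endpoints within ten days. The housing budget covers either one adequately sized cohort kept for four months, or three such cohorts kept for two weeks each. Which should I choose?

Litter differences are the first thing anyone would raise with pups, but splitting the litters deals with them. I am more struck by the gap between the claim, which is about permanence, and the treatment, which starts disappearing once it is given. A dwindling inhibitor can leave behind a pocket of whatever it inhibits. Unless some other control takes over, that pocket expands again.

Here the pocket would be virus lingering in tissue, and the other control would be the pups' own immunity. At two weeks I couldn't tell whether that handover had succeeded. Three short cohorts might agree closely and all overstate survival.

I know that with lyssaviruses a lone dose may buy only a reprieve, even when immunity is intact. Mice with clear early brain scans can outlive controls, rebound two to three weeks after dosing, or die more than two months after infection. Reports are inconsistent, though, and mice become less susceptible to enterovirus 71 as they age, so I can only suspect relapse here. It needs a direct test.

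I will take the long cohort. I'll continue weighing and scoring for all four months, and measure the antibody's half-life so that I know how much remains at any relapse. The two dosing days will get separate survival curves. I expect day 1 to do better, but a little unexplained lyssavirus evidence runs the opposite way. At the end, I'll test survivors' muscle, spinal cord and brain by quantitative RT-PCR before describing any as cleared.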